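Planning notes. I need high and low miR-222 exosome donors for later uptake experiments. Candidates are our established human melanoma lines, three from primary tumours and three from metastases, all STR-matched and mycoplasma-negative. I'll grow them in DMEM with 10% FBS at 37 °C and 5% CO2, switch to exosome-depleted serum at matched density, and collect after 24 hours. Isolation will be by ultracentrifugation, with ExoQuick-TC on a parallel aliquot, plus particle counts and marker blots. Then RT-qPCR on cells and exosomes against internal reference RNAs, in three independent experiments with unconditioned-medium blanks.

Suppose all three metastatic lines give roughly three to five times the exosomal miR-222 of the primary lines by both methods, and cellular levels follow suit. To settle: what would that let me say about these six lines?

Exosomes carry RNA from the cell that makes them, so more miR-222 in the cell generally means more in its vesicles. RT-qPCR against reference RNAs reports relative abundance, so simply shedding more vesicles would not raise the value. Ultracentrifugation and polymer precipitation recover material differently, which makes agreement between them good evidence against an isolation quirk. The blanks cover residual serum RNA, and the counts and blots confirm that I have collected vesicles.

Could years in culture have shifted miR-222 in these lines? They could have, and that would matter if I were making a claim about the patients' tumours. But I am choosing donors for what they release now. A difference acquired in culture would be just as real in the preparations I put on recipient cells, so its origin does not affect the choice.

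Three- to fivefold is about 1.6 to 2.3 cycles, comfortably above the few tenths of a cycle expected between technical replicates. If it holds across the three experiments, I can say that, under these conditions, these three metastatic lines yield exosome preparations richer in miR-222 than these three primary lines, in step with their cellular levels.

Decision on that result: use the metastatic lines as high donors and the primary lines as low donors, starting with the most reproducibly separated pair that gives good yields, and dose the uptake experiments by particle number.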